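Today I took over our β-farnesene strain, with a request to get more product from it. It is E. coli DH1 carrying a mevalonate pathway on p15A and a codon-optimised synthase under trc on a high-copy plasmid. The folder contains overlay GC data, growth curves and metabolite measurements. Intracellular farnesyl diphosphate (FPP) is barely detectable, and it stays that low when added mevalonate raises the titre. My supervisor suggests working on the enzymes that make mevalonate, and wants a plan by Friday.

I should improve mevalonate supply as suggested and keep the present synthase construct.

A trc-driven synthase deserves a second look when the pathway delivers FPP faster than the enzyme can use it. FPP then builds up and inhibits mevalonate kinase, and moving the synthase to T7 in a DE3 host can help considerably. Here, though, extra mevalonate becomes product without any rise in FPP. The synthase has spare capacity, and the shortage lies before mevalonate.

My plan is therefore the ordinary one.

1. I will revive the parent strain and include it in every run, with and without mevalonate. Those flasks give me a baseline and a target to aim for.
2. I will sequence the upstream plasmid, since a damaged gene or promoter would be the simplest explanation for poor supply.
3. I will make a few variants that raise expression of the enzymes leading to mevalonate, starting with HMG-CoA reductase. Pushing only the earlier steps could accumulate HMG-CoA and slow growth.
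4. I will grow replicates with the host, synthase plasmid, medium, IPTG and overlay held constant, so that differences can be assigned to the upstream change. I will record cell density to catch expression burden.
5. I will take GC samples on each of the three days after induction. To get titre, I will multiply the concentration in the overlay by the ratio of overlay volume to aqueous volume, allowing for lost solvent.
6. I will remeasure FPP in the best variant and repeat the feeding check. If feeding still helps, there is more to gain upstream. If FPP has started accumulating, that will be the time to revisit synthase expression.

For Friday, I need the upstream variant designs and a primer order.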